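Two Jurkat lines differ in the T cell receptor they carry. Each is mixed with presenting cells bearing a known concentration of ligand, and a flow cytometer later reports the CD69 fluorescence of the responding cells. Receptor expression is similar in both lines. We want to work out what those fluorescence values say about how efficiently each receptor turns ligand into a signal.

Begin with a simplified model in which CD69 rises towards a maximum M. Its level above background is R = M × (1 − exp(−kt)), where t is time and k is the induction rate produced by that receptor at that dose.

When kt is small, R is approximately Mkt, so fluorescence reflects signalling rate. When kt is large, R approaches M whatever the value of k. The quantity of interest has dropped out of the measurement. An overnight reading can therefore show a tie between receptors whose early dose requirements are about tenfold apart.

It follows that both cultures must be stopped during the rise, once enough protein has appeared to measure. Use about 4 hours. The model does not supply that figure, and its experimental support is narrow, so check 2, 4, 6 and 20 hours for a point when the stronger line is detectable and still gaining.

At that time, titrate ligand and calculate the sensitivity gap as the weaker receptor's dose divided by the stronger receptor's dose at equal R.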